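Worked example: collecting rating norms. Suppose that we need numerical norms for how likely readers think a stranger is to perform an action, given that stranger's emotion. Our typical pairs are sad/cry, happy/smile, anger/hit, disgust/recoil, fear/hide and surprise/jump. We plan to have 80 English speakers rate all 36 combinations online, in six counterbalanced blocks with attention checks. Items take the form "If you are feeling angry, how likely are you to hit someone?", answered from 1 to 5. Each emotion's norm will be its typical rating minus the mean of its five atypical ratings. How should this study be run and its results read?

The counterbalancing, attention checks and response scale do their ordinary jobs, but the sentence frame does more than present an emotion and an action. By asking about "you", it makes respondents report their own behaviour, whereas the norms are meant to describe expectations about a stranger. Self-reports draw on personal history and the wish to appear controlled and decent. Someone can sincerely say that they would almost never hit anyone while thinking that an angry stranger well might.

A uniform difference between self and stranger ratings would disappear in the subtraction, but this difference depends on the action. Hitting is strongly disapproved of, crying and hiding may be embarrassing, and smiling costs nothing to admit. The anger/hit rating is likely to be pushed towards the bottom of the scale, while atypical ratings such as anger/smile are already low and cannot fall equally. A shift of roughly one point is plausible and would be enough to reorder the emotions. More participants would only estimate the wrong quantity more precisely.

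As written, the study would yield norms for self-reported behaviour, probably making anger/hit look weaker than readers expect it to be in a stranger. Before collection, all 36 items should be recast in the third person, for example, "If a stranger is feeling angry, how likely are they to hit someone?" The 80 raters, blocks and checks can stay. Each difference score can then be read as how much more expected the typical action is than the other five, with the individual cell means reported alongside it. Any ratings already gathered with "you" should not be substituted for these.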